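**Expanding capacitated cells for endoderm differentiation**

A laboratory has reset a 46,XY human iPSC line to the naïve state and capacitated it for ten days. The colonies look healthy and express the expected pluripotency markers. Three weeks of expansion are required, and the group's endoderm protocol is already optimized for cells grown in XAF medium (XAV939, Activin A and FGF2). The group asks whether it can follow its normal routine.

Medium choice threatens X inactivation when reset and capacitated female cells are expanded. Their inactive X appears to erode faster in XAF, so they are grown in E8 and monitored for loss of XIST and H3K27me3 domains.

This line is male, however, and has no inactive X to lose. The group should expand it in XAF as planned, make its routine checks of karyotype and pluripotency, and begin differentiation. Absent XIST clouds are normal in these cells and give no reason to change medium.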